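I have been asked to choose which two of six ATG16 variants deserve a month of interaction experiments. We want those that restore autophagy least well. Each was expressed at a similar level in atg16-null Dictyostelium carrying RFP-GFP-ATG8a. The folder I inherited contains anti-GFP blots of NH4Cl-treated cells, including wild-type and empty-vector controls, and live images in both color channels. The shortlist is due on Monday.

My ranking will depend on which band I call the product. I would normally reach for free GFP, but this reporter can lose ATG8a and survive as linked RFP-GFP. If nothing accumulates at 27 kDa, I would be ranking background noise and choosing two variants at random.

I will therefore check the predicted sizes against the plasmid map and look near 54 kDa. That band should be stronger in wild type than with empty vector, and I will request an anti-RFP reprobe to confirm its identity. Some residual product would be unsurprising, since cells without ATG16 still make a few autolysosomes.

For each variant, I will subtract background and compute the 54 kDa signal divided by the combined 54 and 70 kDa signals. Free GFP joins both parts of that fraction only if it shows up and tracks autophagy in the controls.

The two variants with consistently lowest fractions become my candidates. Before sending their names, I will count red-only / (red-only + yellow) puncta, which should also fall, though perhaps by a different factor.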